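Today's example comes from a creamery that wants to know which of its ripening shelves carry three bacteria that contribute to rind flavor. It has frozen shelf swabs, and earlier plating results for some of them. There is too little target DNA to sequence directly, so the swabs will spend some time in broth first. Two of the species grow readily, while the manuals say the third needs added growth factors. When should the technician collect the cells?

Most people would drop the demanding species, follow total growth, and collect when it levels off. Both decisions can cost you a detectable organism.

The manual describes an isolate living alone. A swab brings residue and neighbors that might supply what it lacks, so test it before you give up on it. As for total growth, it mostly reports on the commonest organisms. A species making up a thousandth of the cells can triple without visibly moving that curve.

So here is what you do. First, select several plate-positive and plate-negative swabs for each species. Incubate each separately, with the broth, temperature and aeration you intend to use routinely.

Second, pellet 1 mL at time zero, then every few hours, continuing well beyond the overall plateau. I cannot give you the right hour for these organisms. If one is still climbing at your last sample, run longer.

Third, extract the DNA and run a qPCR for each species, plus total 16S. Loading equal DNA tells you about each target's share, which is what matters for sequencing. For copies per milliliter, correct for dilution and yield.

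Fourth, and pay most attention here, draw each species' curve with its positive and negative swabs kept apart. If most shelves lack an organism, the overall median describes those shelves. It can fall while the true positives are rising.

Fifth, pick the time when the three targets are jointly highest in the positives, and check that they stand above the negatives, which may give signal too.

After sequencing, divide each species' assigned bases by its genome size to get coverage, and distrust missing genes when that number is small. Set a detection cutoff for each species and validate it on other swabs. Finally, tell the creamery only where each organism was detected, because the broth has changed the original proportions.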